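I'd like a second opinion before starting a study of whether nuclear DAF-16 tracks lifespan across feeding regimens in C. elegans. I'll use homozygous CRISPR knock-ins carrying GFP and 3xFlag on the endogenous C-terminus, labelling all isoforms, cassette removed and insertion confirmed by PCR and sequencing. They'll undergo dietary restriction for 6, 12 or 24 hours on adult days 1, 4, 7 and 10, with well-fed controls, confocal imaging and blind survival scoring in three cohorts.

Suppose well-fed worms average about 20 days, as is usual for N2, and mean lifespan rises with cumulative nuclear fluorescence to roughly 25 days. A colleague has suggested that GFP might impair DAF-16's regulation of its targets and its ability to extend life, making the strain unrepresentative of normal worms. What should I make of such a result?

I'd start by asking what a damaged DAF-16 would look like. GFP is a sizeable addition, and it could in principle hinder cofactor binding or alter turnover. Because the animals are homozygous and every isoform is tagged, there is no untagged protein to conceal a defect. Substantial loss of daf-16 function usually shortens life, so I'd expect a badly impaired strain to fall below the normal baseline and to respond poorly to regimens that depend on it.

Here the controls live a normal 20 days, the protein accumulates in nuclei, and lifespan rises by about a quarter. The tag is also well away from the forkhead DNA-binding domain, and the endogenous locus avoids the overexpression of multicopy arrays. To overturn the result, the tag would have to create or substantially distort the relationship while leaving all of that looking normal, which seems unlikely. A subtle change in activity remains possible, particularly as some dietary restriction works without DAF-16, but it would more plausibly shift the slope than produce the trend.

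I also wonder how much the correlation says about cause. Longer restriction could raise cumulative nuclear fluorescence while extending life partly through other pathways. That would matter if you claimed that DAF-16 produces the extension, for which you'd need the same regimens in a daf-16 null or after depletion. It doesn't undermine the question you're asking, which is whether the two track each other.

So I'd go ahead and take such a result at face value: cumulative nuclear DAF-16 tracks mean lifespan across these regimens, up to an extension of roughly 25%, in a strain that is a reasonable stand-in for normal worms. Your colleague's concern has no support in those numbers. Untagged N2 under the fed and most effective regimens would answer it directly if you wanted that, but I wouldn't hold up the study for it.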